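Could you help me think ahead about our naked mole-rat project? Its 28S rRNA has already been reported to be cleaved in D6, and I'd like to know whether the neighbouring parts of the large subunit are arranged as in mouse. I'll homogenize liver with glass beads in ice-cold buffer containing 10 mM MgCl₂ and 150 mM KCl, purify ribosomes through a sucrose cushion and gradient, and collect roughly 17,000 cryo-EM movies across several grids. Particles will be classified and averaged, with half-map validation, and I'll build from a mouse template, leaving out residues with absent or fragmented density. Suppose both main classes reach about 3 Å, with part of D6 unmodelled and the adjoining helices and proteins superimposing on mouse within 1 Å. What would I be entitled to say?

I first wonder what the D6 gap means. Flexible RNA disappears on averaging whether or not it is cut, and expansion segments often do so in intact ribosomes. That would undermine a claim to have seen the cleavage, but your question concerns the resolved neighbours.

Could handling alter those neighbours? Glass beads release liver nucleases and can warm the sample, but cold limits nicking, which mostly affects exposed loops. KCl at 150 mM removes loose factors while sparing core proteins, sucrose is stabilising, and 10 mM magnesium tightens RNA contacts. Grid surfaces can damage or orient particles. None is likely to refold a different architecture into a close mouse match in both classes.

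I also consider template bias, which half-map agreement alone doesn't exclude. However, if local resolution beside D6 is near 3 Å, a displaced helix or protein would visibly misfit.

So I would say that, in both main classes of purified liver ribosomes, the resolved helices and proteins adjoining D6 are arranged as in mouse, within 1 Å, with no substantial rearrangement despite the reported cleavage. Describe the missing segment as unresolved, leave its conformation open, and rest the cleavage itself on the earlier evidence.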